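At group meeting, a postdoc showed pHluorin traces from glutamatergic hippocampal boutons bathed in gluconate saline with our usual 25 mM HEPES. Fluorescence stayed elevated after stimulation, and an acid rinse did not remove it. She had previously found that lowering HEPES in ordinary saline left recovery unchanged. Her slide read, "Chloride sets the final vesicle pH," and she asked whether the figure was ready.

The figure needs another experiment. The rinse only places the signal inside, and her HEPES check does not transfer to low chloride, where trapped buffer starts to govern the endpoint. She should record with chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES, also timing the decay under a rapid post-stimulus acid quench. If weaker buffer or methanesulfonate restores full recovery while acidification stays slow, the slide should read, "Chloride speeds acidification." That is the expected outcome, but it rests on little evidence, so her own recordings must settle it.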